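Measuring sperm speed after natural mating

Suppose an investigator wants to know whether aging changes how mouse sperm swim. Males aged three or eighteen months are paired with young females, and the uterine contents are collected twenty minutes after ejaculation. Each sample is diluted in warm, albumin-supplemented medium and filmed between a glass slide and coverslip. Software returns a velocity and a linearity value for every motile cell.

Such values arise from following each sperm head, including heads that merely rock in place. Albumin keeps nearly all epididymal sperm free, yet around three quarters of newly ejaculated sperm may adhere to glass. An age difference in adhesion can therefore masquerade as a difference in swimming.

Coat both slide and coverslip, for example with 0.5–1% agarose dried thin. Because success is not guaranteed, divide a fresh ejaculate between treated and untreated chambers. Proceed when only about one cell in ten or fewer adheres and beating is unimpaired. Measure the free swimmers and report each male's adherent fraction.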